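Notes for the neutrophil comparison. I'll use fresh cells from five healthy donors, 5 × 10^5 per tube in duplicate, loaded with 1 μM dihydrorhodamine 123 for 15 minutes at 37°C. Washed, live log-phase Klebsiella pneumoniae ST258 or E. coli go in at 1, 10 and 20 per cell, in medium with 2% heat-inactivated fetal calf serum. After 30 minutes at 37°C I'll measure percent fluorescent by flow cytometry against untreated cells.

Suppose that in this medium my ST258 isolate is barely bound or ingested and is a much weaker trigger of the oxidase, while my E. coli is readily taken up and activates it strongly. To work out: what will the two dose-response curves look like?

Percent fluorescent is a threshold readout, and hydrogen peroxide can diffuse from an active neutrophil and oxidise the dye in its neighbours. Could a few responding cells make a whole ST258 tube look positive? That would take substantial peroxide release, and here few cells engage the bacteria and those respond weakly. Escaping peroxide is diluted into the medium and consumed by cellular and bacterial catalase. The species are also in separate tubes, so any bystander signal will mostly add to E. coli and will not erase the difference.

The E. coli curve should rise steeply. At 1 per cell I expect a partial response, since even complete random uptake would leave roughly a third of neutrophils without a bacterium. At 10 most should be positive, and 20 should add little as the percentage nears its ceiling.

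The ST258 curve should stay low and shallow, close to untreated at 1 per cell, with perhaps a modest rise at 10 and 20. Donors will differ in absolute values, but ST258 should lie below E. coli throughout, most clearly at the two higher doses.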